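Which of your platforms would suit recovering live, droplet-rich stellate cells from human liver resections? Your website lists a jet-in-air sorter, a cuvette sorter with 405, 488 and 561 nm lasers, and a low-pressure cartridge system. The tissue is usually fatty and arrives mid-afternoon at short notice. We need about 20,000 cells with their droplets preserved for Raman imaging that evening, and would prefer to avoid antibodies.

We would suggest the cuvette sorter. Its 405 nm laser excites the vitamin A in stellate droplets, so you can sort without antibodies, and its fixed alignment makes for quick setup at short notice.

Enrich first, because fatty hepatocytes and free lipid will swamp the sort. After digestion, remove hepatocytes at 50 g for three minutes, run a roughly 8 to 11% Nycodenz gradient, discard the surface fat and wash the stellate band. Sort singlets with raised side scatter and signal near 450/50 nm, using a 100 µm nozzle at about 20 psi, or 130 µm if available. Exclude events equally bright in green and red, which are often lipofuscin-rich cells. Allow four to five hours from tissue arrival.

In fatty, fibrotic mouse liver, enlarged stellate cells also fluoresce green, and the most granular tend to emerge opaque, without distinct droplets. Human cells may differ, so test-sort medium and high bands on linear side scatter, preferably from the 561 nm laser, and cap the gate if opaque cells dominate the high band.

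Collect into cold, phenol red-free medium, aiming for 40,000 to 60,000 recovered cells since only some will be intact, and settle them on quartz or calcium fluoride for low Raman background. Image those with distinct droplets. Keep them dark, since retinoids bleach quickly, and check viability on a separate aliquot to avoid dye interference.

The jet-in-air sorter is better if configured with a UV laser, which excites retinoids more strongly. The cartridge system is preferable if droplets rupture or you need closed containment for unfixed human tissue, provided it has violet excitation.

Trial one resection before committing, as diseased livers can be low in vitamin A. On late evenings, the gradient fraction alone may suffice, with cells picked under the microscope.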